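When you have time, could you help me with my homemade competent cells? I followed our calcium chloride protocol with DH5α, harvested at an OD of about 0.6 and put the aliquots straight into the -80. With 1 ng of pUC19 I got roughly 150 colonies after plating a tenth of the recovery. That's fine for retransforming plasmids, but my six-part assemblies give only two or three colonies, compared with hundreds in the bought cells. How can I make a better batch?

Your cells give about 1.5 × 10⁶ cfu/µg, which is normal for calcium chloride, but six-part assemblies want nearer 10⁸. I'd switch to the Inoue method.

- Grow a fresh colony's starter culture into SOB at 18 to 22 °C, harvesting at OD 0.4 to 0.55. Inoculate three flasks at different dilutions so one is ready in the morning.
- Keep everything ice cold, resuspend gently in Inoue buffer and add DMSO to 7%.
- Snap freeze aliquots in liquid nitrogen or dry ice and ethanol.
- Use at most 5 µl of assembly per 50 µl, heat shock at 42 °C for 30 to 45 seconds, recover for an hour in SOC and plate everything.

Test with 10 to 100 pg of pUC19. Until a batch passes, use bought cells for assemblies.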